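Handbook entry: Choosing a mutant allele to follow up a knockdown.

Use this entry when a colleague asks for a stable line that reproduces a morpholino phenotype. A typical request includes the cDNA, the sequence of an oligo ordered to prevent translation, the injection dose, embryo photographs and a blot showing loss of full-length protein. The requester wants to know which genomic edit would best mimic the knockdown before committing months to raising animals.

1. Locate the target genomically, because translation blockers can alter splicing. Junction-spanning oligos can cause intron retention with only about 12 consecutive bases paired, though evidence is limited. Oligos within internal exons can cause skipping, even at the start codon.
2. Compare treated and control embryos by RT-PCR at the phenotyping dose, because blots cannot reveal the mechanism. Prime in flanking exons, seeking longer and shorter products.
3. Include DNase and no-reverse-transcriptase controls, because genomic DNA mimics retention.
4. Sequence abnormal products before choosing the allele, because they may encode a shortened protein that a null would lack.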